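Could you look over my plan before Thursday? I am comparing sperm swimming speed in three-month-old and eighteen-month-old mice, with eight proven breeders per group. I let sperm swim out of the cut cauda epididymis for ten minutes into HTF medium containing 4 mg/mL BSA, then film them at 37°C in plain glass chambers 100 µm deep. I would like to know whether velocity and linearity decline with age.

A rushed analysis would overstate your certainty by treating every track as a replicate, so compare averages per male. Your chambers are fine. Glass becomes a problem with ejaculated mouse sperm, most of which stick by their heads despite BSA and appear slow. Those need a nonadhesive coating checked on fresh ejaculate. Yours come from the epididymis, and in albumin nearly all such cells swim freely. Go ahead on Thursday with uncoated glass, keep the time before filming constant, and calculate velocity and linearity as usual.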